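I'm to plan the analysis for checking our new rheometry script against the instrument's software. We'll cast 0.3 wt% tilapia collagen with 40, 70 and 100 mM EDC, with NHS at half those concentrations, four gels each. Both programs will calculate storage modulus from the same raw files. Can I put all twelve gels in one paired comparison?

This is a dose series with a conventional proportion of helper reagent, and evenly spaced doses needn't give evenly spaced responses. In this collagen, for unknown reasons, stiffness follows EDC regularly at an NHS:EDC ratio of 0.1 but loses linearity at 0.5. Our gels may well be oddly spaced.

That would mislead me if I inferred stiffness from the recipe. Here, though, each file is compared with itself. Whatever modulus a gel happens to have, both programs should report it.

I'll keep the recipes and use all twelve pairs, plotting each percentage difference against the pair's mean and reporting the average bias and its spread.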